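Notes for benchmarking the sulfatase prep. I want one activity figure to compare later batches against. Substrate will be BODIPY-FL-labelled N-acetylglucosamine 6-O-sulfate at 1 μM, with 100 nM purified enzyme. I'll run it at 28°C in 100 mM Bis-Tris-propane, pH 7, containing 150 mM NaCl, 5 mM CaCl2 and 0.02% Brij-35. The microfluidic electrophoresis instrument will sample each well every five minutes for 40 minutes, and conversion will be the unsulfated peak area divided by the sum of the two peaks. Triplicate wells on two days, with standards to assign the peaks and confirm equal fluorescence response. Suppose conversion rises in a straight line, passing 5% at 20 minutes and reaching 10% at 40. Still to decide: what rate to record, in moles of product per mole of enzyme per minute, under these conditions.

Ten percent of 1 μM is 100 nM product in 40 minutes, or 2.5 nM per minute, and the 20-minute point gives the same slope. Since your standards confirm peak identity and equal response, the area fraction converts directly to product concentration.

You haven't listed a no-enzyme well, so it is fair to ask whether the substrate could lose sulfate by itself. To shift your figure by even a tenth, it would need to lose about 1% in 40 minutes. A primary sugar sulfate ester is extremely stable at pH 7 and 28°C, and neither 5 mM calcium nor the other buffer components should bring hydrolysis anywhere near that rate. Any unsulfated material already in the stock would raise the intercept rather than the slope, and your line extrapolates to zero. A blank is cheap to include, but I wouldn't expect it to change the number.

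The other point is that 100 nM product amounts to just one turnover per enzyme, so you might be watching a first turnover rather than steady cycling. However, a burst followed by slow recycling would bend the curve noticeably as product approached the enzyme concentration, and yours stays straight. Even if every enzyme molecule held a substrate, free substrate would fall by only 10%, and that effect would be comparable between batches run the same way.

Record 0.025 mol of product per mol of enzyme per minute, from 2.5 nM per minute divided by 100 nM enzyme. State it as the activity per total enzyme at 1 μM labelled substrate, 28°C and pH 7 in this buffer. It shouldn't be called kcat, since you haven't shown saturation, but it is a suitable benchmark for later batches under the same conditions.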